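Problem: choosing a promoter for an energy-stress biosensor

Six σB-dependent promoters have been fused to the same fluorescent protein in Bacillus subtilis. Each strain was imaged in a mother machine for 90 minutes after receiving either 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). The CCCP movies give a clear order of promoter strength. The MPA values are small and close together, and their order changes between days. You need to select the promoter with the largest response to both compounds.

The telling detail is that the MPA movies end at 90 minutes. At this dose, fluorescence takes some 190 minutes to climb halfway, after which it levels off and stays elevated. CCCP reaches its halfway point in about 20 minutes and gives a passing peak, so the same movie length suits it well. The likely explanation is that CCCP stops ATP production directly, while MPA must first drain guanine nucleotides. Your MPA ranking mostly reflects noise, and more short replicates will not recover the missing response.

To obtain a usable ranking:

1. Send dye through the tubing and count all times from arrival at the cells. The lag can approach an hour at 1.5 µl/min.
2. Give freshly loaded stationary-phase cells 10–12 hours to settle into exponential growth, then record baselines.
3. Repeat the MPA exposure for a minimum of ten hours, taking a frame every ten minutes.
4. For each strain, divide the mean rise above baseline by the largest mean rise. Find when this ratio stays over about 0.9. Six to eight hours is a reasonable guess, but it is only an extrapolation.
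5. Choose four to six frames during which every strain's mean is flat. Extend the run if any strain is still climbing.
6. Average these frames per lineage, subtract that lineage's baseline, and rank the strains. Compare this with their ranking at the CCCP peak.
7. Recalculate without dying cells and packed channels, which can create spurious peaks.

Verify the winner against DMSO and in a ΔrsbP background. Strains that retain YtvA also need an imaging-only lane, since blue excitation can activate σB.

These speeds were established on one platform. Measure them again at the dose and in the format that the finished sensor will use.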